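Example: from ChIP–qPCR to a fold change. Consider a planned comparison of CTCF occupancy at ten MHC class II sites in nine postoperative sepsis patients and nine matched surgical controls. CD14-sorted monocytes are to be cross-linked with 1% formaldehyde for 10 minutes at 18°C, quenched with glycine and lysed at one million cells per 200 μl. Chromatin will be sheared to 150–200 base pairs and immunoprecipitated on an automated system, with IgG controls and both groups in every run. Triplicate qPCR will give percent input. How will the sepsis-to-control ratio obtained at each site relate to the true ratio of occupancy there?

Percent input is approximately the fraction of copies of a site occupied by CTCF, multiplied by the efficiency of cross-linking and recovery, plus background. Input normalisation corrects for the amount of chromatin. Since both groups provide the same cell type, receive identical treatment and share every run, efficiency should largely cancel in the ratio.

Nonspecific pull-down could draw that ratio towards one, but genuine CTCF sites typically give signals tens of times above IgG. As a rough illustration, true signals of 1% and 2%, each with 0.05% background, give 0.51 instead of 0.50. The IgG controls will identify any site too weak for this approximation.

Might sepsis change CTCF levels overall? If that changes binding at these sites, it is a real occupancy difference, which percent input retains. It would bear on a claim that the effect is unique to MHC class II, but the ratio makes no such claim.

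At each site clearly enriched over IgG, the measured sepsis-to-control ratio should therefore approximate the true occupancy ratio, within patient and assay variation.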